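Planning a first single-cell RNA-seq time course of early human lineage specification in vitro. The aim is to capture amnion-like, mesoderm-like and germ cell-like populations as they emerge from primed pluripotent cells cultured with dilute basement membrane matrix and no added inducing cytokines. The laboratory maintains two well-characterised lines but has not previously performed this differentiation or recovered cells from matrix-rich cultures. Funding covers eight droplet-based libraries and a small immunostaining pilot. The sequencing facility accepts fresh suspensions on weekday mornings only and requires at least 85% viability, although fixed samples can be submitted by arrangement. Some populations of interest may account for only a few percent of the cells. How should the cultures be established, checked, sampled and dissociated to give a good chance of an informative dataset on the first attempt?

I'd get the differentiation working first, taking care to add the matrix overlay on the day of seeding. Waiting 24 hours gives epiblast-like or amniotic cysts without germ cell-like cells. Then submit fixed samples as one batch, which avoids the morning deadline and lets you check each run before paying for libraries.

1. Pilot both lines as single cells at roughly 15,000, 30,000 and 60,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632. About 2 hours after seeding, gently change to the same medium with 4% Geltrex, mixed cold. Withdraw Y-27632 at 24 hours and renew the overlay daily, using one lot throughout.
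2. Stain on days 2, 3 and 8. Use ISL1 or GATA3 for amnion, brachyury for early mesoderm, and SOX17 with TFAP2C for germ cells, since SOX17 alone also marks endoderm. Proceed once two runs give all three. If induction is weak, check overlay concentration and compare timings, as 2 hours may not be best for every line, then try another lot. Adding 10 ng/mL BMP4 is the last resort, as it changes your question.
3. Rehearse dissociation on the oldest cultures. Wash with cold PBS, give Accutase 10 to 20 minutes at 37°C, longer if needed, pipette gently with DNase I, wash and filter at 40 µm. If gel persists, first use cold cell recovery solution for 20 minutes. Aim for 90% viability even when fixing, and inspect the strainer, because undigested cysts may hold your rare cells.
4. Sample both lines at four times, provisionally days 1, 2, 3 and 8, since amnion-like cells appear by 24 hours and germ cell-like cells around 36. Adjust if the staining suggests it. If the facility can multiplex, add day 0 and an independent repeat. Stain a sister well at every harvest.
5. Target 8,000 to 10,000 cells per sample at around 30,000 reads each. A 2% population then gives 160 to 200 cells before filtering, enough to identify without enrichment.

Agree the fixation kit with the facility beforehand. If rehearsals reliably exceed 85% viability and the lines come from different donors, a good alternative is to pool them fresh and separate them by genotype, giving four times in two independent runs. Probe-based fixed assays generally don't allow that separation.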